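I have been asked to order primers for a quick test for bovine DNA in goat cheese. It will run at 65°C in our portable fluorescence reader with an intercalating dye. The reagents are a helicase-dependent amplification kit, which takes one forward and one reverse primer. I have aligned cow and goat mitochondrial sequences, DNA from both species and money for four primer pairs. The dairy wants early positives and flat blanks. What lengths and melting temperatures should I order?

A segment that folds back onto its own strand generally holds better than its two-strand melting temperature (Tm) suggests, because its partner is tethered nearby. That is probably why LAMP at 65°C often runs faster or cleaner with both stem segments, F1c and B1c, trimmed from their 5′ ends to about 12-17 nt. If this were LAMP, I would spend my four pairs on a ladder of short stems.

This kit, though, uses a helicase and two ordinary primers. Neither carries a tail meant to fold back. Each has to find a separate template strand in solution, which is exactly what a two-strand calculation describes. A primer cut to a Tm of 47°C would simply bind poorly at 65°C. The usual design rules apply, so I will proceed as follows.

1. I will find short regions, around 100 bp, where cow and goat differ enough to put mismatches near the primers' 3′ ends.

2. I will design four full-length pairs within the kit's recommended length and Tm ranges, using its calculator settings and matching the Tm within each pair.

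3. I will check for hairpins and dimers, especially at the 3′ ends, and search the goat genome for unintended matches.

4. I will run each pair at the recommended concentrations, with replicates of cow DNA, goat DNA and water.

5. I will check product size on a gel, since the dye also reports primer artifacts, and keep the fastest pair that gives the right product with cow DNA alone.

6. I will confirm that pair with more negatives and a dilution series of cow DNA in goat cheese extract.

The order can go in at the lengths the manual recommends.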